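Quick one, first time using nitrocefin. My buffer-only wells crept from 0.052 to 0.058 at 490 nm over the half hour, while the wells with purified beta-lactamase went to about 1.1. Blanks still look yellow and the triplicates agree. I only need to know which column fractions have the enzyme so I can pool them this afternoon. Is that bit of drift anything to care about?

No, that drift is nothing to worry about. Nitrocefin hydrolyzes slowly on its own in buffer, and a rise of 0.006 is less than 1% of your enzyme signal. Yellow blanks and agreeing triplicates are just what you want, so subtract the blank and go ahead.

When choosing fractions, go by the first few minutes, because by half an hour both peak and shoulder fractions may have used up the substrate and look equally red. If several turn red almost immediately, dilute them 1:10 to 1:100 and read again to find the peak. Keep the fractions on ice, pool the strongest, and save the shoulders separately if purity matters.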